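A drop of coronavirus suspension left under film on stainless steel can lose most of its recoverable infectivity in a day, far more than on plastic. An antiviral coating judged against that steel may therefore seem to do nothing. In general, "no different from the reference" means "inactive" only if the reference is inactive.

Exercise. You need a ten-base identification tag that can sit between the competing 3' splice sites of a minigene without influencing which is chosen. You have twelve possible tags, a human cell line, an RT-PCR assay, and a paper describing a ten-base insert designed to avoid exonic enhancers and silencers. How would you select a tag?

Solution. The task is to demonstrate an absence of effect, which makes it tempting to seek agreement with an accepted blank. But two equally active things also agree. The paper's insert takes the position of the steel, and each tag that of a coating. If the insert biases splicing, you would select a tag with the same bias and reject the harmless ones. The likely direction is known from these reporters: active inserts mostly suppress the intron-proximal site.

The designers excluded exonic motifs, but intronic elements are only five to seven bases long and number in the hundreds, so their insert could easily contain such a suppressor. Coating testers can turn to plastic, whereas no single sequence is guaranteed inert.

Screen the tags and controls, including cloning junctions, against both exonic and conserved intronic motifs. Assay six to nine unrelated ten-base controls in triplicate, because a motif search cannot catch every active one. Reclassify and report controls that match a motif and behave accordingly, keeping unexplained outliers visible. Choose a motif-free tag whose distal fraction lies close to the mean of the remaining controls.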